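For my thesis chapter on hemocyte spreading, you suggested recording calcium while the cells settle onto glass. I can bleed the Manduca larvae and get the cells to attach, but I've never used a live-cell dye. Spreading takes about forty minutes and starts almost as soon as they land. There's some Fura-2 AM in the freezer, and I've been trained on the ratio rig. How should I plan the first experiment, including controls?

Load the cells in suspension so you catch them landing. Bleed chilled larvae into cold anticoagulant saline, spin gently and resuspend in calcium-free Manduca saline. Try 2 to 5 µM Fura-2 AM with 0.02% Pluronic for 30 minutes at room temperature in the dark. Wash and allow 15 minutes for de-esterification.

Focus beforehand, add the cells to calcium-containing saline, and collect 340/380 pairs every five to ten seconds for 50 minutes. Subtract background before ratioing, since flattening cells get dim.

Compare spreading with DMSO-only and loaded but unilluminated cells, and check unloaded cells for autofluorescence. Finish with 5 µM ionomycin as your positive control.

Practise on attached cells first. If spreading slows, reduce dye or UV exposure. If dye leaks out, try 1 mM probenecid.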